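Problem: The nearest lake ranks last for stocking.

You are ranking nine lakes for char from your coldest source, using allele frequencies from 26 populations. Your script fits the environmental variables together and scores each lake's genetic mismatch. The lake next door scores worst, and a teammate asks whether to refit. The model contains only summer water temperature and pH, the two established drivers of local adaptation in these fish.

Keep the joint fit. Fitting variables separately can help when few populations must apportion effects among drivers and redundant variables correlated with them, making coefficients noisy. Your model contains only the causal variables, a setting where joint fitting works well.

Confirm that sources and candidate lakes share the same scaling. Take the effect matrix B from the joint latent factor mixed model and calculate the genomic offset dᵀBᵀBd/L as usual, for L SNPs and source-to-lake differences d. Stock low-scoring lakes first. A neighboring lake can still have unsuitable water.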